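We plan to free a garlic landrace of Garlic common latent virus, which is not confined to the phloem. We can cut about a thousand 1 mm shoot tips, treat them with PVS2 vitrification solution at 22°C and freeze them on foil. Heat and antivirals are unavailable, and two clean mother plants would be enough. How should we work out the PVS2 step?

You are asking one treatment to destroy part of a tissue and preserve the rest. When the unwanted cells sit beside the wanted ones and resemble them, whatever best protects one group probably protects both.

Here the protection is PVS2, and the unwanted cells are any infected ones bordering the meristem. Choose the time that returns the most shoots, and you could raise trays of infected garlic and decide that cryotherapy is useless.

You might expect less protection to solve this, but with Potato virus S in potato, short exposures cost regrowth without clearing the virus. Moderate overexposure also fails, as does long exposure without freezing. Clean plants appear when exposure is so prolonged, about 135 minutes at 22°C, that only 3–5% of frozen tips regrow. The evidence is slim and the mechanism unproven, so for garlic this is a lead to test.

Pilot 120, 135 and 150 minutes alongside an ordinary exposure, freezing every group, and shift the range until just a few percent form organized shoots. Commit several hundred tips to that time. Test every regenerant, including the ordinary group, by RT-qPCR after three months, which should show whether the sacrifice helps in garlic. Retest the negatives after three months in the greenhouse before choosing your mother plants.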